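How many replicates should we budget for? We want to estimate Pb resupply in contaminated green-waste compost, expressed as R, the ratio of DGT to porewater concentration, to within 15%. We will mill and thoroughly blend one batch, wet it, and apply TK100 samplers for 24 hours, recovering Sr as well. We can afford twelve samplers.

Reply: Patchiness usually drives replication in compost, but milling and blending should largely remove it. The harder problem is a sampler that chemically treats the material it measures. Every replicate repeats the treatment, so averaging tightens the estimate without bringing it nearer the undisturbed value.

TK100 emits protons, which may strip Pb from the compost beside it. Twelve samplers could agree closely on an exaggerated R. In soil, this resin reads roughly three to ten times higher than Chelex, probably owing to acidification. Compost may buffer better, but I wouldn't assume that protects it.

Spend the budget on two resins. Start with four Chelex and four TK100 samplers, deployed together under identical conditions. Estimate Pb resupply from Chelex, and use the scatter among those four to decide whether the remaining four should be Chelex too, to approach your 15%. The TK100 set will provide Sr and show whether compost has the same Pb excess. Don't pool the two sets.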